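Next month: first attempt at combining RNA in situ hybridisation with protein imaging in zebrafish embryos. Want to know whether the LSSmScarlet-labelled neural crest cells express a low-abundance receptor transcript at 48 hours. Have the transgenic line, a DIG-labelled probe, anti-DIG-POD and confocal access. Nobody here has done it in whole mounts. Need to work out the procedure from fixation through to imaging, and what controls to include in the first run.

Develop the transcript with tyramide, then detect LSSmScarlet by antibody, because methanol, hot formamide and peroxide will probably destroy its fluorescence. Get an anti-RFP that recognises mScarlet and test it on fixed transgenics beforehand.

Raise embryos in 0.003% PTU from about 24 hours, since earlier treatment can disturb neural crest development. Dechorionate, fix in 4% paraformaldehyde overnight at 4°C, and store in methanol at -20°C at least overnight. Quench with 2% peroxide in methanol for 20 minutes, rehydrate into PBS with 0.1% Tween, digest with 10 µg/ml proteinase K, and refix for 20 minutes. Compare 10, 20 and 30 minute digestions, as overdoing it costs morphology and epitopes.

Prehybridise for two hours at 65°C in standard 50% formamide buffer, then hybridise overnight with about 0.5 to 1 ng/µl probe. Adding 5% dextran sulphate helps weak signals. Wash at 65°C through graded formamide into 2x SSC, then twice for 30 minutes in 0.2x SSC.

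Block in 1% blocking reagent, incubate with anti-DIG-POD at 1:500 overnight at 4°C, and wash six times for 20 minutes. Avoid azide, which inhibits POD. Develop with green tyramide for about 30 minutes in the dark. Wash, apply anti-RFP at 1:500 overnight, then a 647 secondary and DAPI overnight. Clear into 75% glycerol and collect sequential stacks at 40x with roughly 1 µm steps. Judge overlap in single planes, because projections merge neighbouring cells.

Use 15 to 20 embryos per condition. Include sense and no-probe controls for background, a known probe such as sox10 to prove the procedure, non-transgenic siblings for antibody specificity, and transgenics given antibody staining alone to reveal epitope loss.

If only the positive probe works, try NBT/BCIP with anti-DIG-AP to establish where the receptor is expressed. If the reporter staining fails, switch to HCR, which needs new probes but runs at 37°C without peroxide and often preserves native fluorescence.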